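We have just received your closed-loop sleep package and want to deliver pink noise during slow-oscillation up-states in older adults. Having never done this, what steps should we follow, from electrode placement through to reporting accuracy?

Start with a recording-only night to tune detection, since older adults have smaller slow oscillations.

- Record Fz against linked mastoids, plus central and occipital EEG, EOG and chin EMG, at 500 Hz.
- Measure sound latency at the earphones and compensate for it.
- Detect troughs at roughly 0.5–4 Hz, starting near −40 µV, and individualise the threshold and delay to the positive peak.
- Check hearing, then deliver 50 ms bursts with 5 ms ramps, about 10–15 dB above threshold.
- Begin after five minutes of stable N2/N3, pausing for arousals.
- Counterbalance with a sham night, logging muted triggers.

Calculate phase at sound onset offline with zero-phase filtering. Report circular mean error, circular SD and percentage within up-states per participant, including sham, where evoked responses cannot distort phase.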